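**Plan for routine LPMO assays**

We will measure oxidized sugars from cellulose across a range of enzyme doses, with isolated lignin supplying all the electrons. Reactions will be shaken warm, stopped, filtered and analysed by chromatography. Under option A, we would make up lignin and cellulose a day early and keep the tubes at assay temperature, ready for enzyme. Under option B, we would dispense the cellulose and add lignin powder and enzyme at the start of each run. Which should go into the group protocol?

**Review**

Use option B. Option A keeps every ingredient in the tube, but that does not make the schedules equivalent. For wheat-straw lignin, phosphoric acid swollen cellulose and MtLPMO9, a 24-hour hold at 50 °C before enzyme addition decreases oxidized sugar production. A similar loss in your assays would lead you to underestimate the enzyme or its donor, and you would not notice if every tube were handled alike.

The effect is not consistent between labs, and it should not be assumed for other materials or for cooler or briefer holds. If option A would save real effort, check it with your own reagents:

1. Choose one enzyme dose and prepare three reactions by each option.
2. Carry no-enzyme blanks through both schedules.
3. Stop all reactions at the same interval after enzyme addition.
4. Compare blank-corrected yields, counting a fall beyond replicate variation as a real cost.

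Write option B into the protocol, specifying unsoaked lignin, and permit option A for any system in which this check gives an equal or higher yield.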